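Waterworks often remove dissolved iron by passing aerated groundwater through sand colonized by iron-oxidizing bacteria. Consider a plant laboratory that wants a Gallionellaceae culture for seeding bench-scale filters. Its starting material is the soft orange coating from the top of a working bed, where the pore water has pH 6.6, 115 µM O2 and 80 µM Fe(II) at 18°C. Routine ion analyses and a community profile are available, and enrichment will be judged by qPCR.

Most workers would first try a semisolid overlay on FeS. Its growth band, however, receives several times less oxygen and roughly ten times less Fe(II) than this filter, and the agarose may feed heterotrophs. Omitting the gel creates another difficulty, because cells sink with their oxides onto the FeS, where oxygen approaches zero. The remedy is an FeS-free shelf on which settling cells meet the filter's concentrations.

Begin with medium matched to the pore water's Na, K, Mg and Ca, since standard mineral recipes tend to enrich less well. Check conductivity and supply about 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, match pH and alkalinity with bicarbonate and CO2.

To form the shelf, let 1–2 mL of sterile medium containing 0.5% agarose set for 30 minutes in a 10 mL screw-cap tube. Combine equal volumes of FeS suspension and medium, add 1.3% agarose and autoclave. With the tube tilted about 45°, place 0.5–0.8 mL on one side and let it harden there. Part of the base must remain bare. Cover with 4 mL of agarose-free medium and leave air above, since lowering headspace oxygen to field levels would probably starve the shelf.

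Monitor uninoculated tubes for two weeks, using a microelectrode for shelf O2 and colorimetry for Fe(II). Expect roughly 75 µM O2 and 40–150 µM Fe(II), and try altering liquid depth or plug size to approach the filter's values.

Inoculate 100 µL of coating diluted 10^-4 to 10^-6, and incubate in darkness at 18°C for 14 days. Collect shelf precipitates and rank tubes by the ratio of Gallionellaceae to total bacterial 16S copies, which is not a cell fraction. Pass the best through three or four dilution series to 10^-7, then check purity.

Experience with this design comes mainly from one spring. Compare any isolate with the filter's community profile, because the dominant lineage may be missed.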